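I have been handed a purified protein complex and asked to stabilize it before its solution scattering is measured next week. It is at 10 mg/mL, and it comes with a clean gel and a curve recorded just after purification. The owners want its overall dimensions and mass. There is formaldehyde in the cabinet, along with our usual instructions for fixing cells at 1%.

The convenient recipe is the part I need to change. Cells probably withstand it because crowding holds their proteins in place. Free in solution, proteins can clump and assemblies can lose their order within 10 minutes, so I would risk reporting an inflated size and mass.

I will order BS³, which at 1-10 mM should leave the curve practically unaltered for as long as an hour. I will dissolve it at the last moment in amine-free buffer at pH 7.4, add it to 1 mM, and stop aliquots at 10, 30 and 60 minutes with 50 mM Tris, pH 8. If it cannot arrive in time, 0.1% formaldehyde gives me roughly 20 minutes before I must quench with 500 mM Tris, pH 8.

I want the mildest treatment that shows enough joined subunits on a denaturing gel. Only a handful of proteins support these doses, so I will also overlay background-subtracted curves from treated and untreated portions. Extra intensity below q = 0.5 nm⁻¹ rules a condition out.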